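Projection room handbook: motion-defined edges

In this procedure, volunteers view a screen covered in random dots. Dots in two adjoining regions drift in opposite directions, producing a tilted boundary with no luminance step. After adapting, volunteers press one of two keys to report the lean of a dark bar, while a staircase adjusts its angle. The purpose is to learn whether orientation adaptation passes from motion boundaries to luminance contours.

The usual first choice is to project the bar onto even gray. That also removes the dots, and losing the adaptor's background can weaken an aftereffect enough to mimic independent mechanisms.

1. Above all, keep dots behind the bar. Generate fresh samples with the adaptor's density, size, contrast, speed and aperture, intermixing both directions so that no boundary survives.
2. Also test on gray and on a clearly different texture, at equal mean luminance, to reveal what mismatch costs.
3. Collect a separate unadapted baseline for each display to cancel additive biases. Counterbalance the adaptation blocks, and add a bar adaptor for scale.
4. Model responses to angle x as P(clockwise) = 1/(1 + exp(−a(x − b))). Contrast the baseline-subtracted b values within volunteers, and see whether dots lower a by obscuring the bar.
5. Where possible, cross two dot textures between adaptor and test. Similarity favors both matching pairs, whereas salience favors a conspicuous adaptor with a faint test.
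6. Pilot these comparisons at your bar contrast, because the supporting evidence is narrow and does not give an effect size for moving dots.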